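A fungus that stays pale near a pigment-inducing bacterium might seem to need physical contact. Yet it colours at a distance when grown sparsely. Dense growth possibly spreads the diffusing inducer among so many cells that none receives enough.

In guanidine synthesis, the base tetramethylpiperidine looks like a mere helper. However, it attacks the intermediate intended for a secondary amine, lowering the yield. In both cases, additional takers appear to drain something scarce.

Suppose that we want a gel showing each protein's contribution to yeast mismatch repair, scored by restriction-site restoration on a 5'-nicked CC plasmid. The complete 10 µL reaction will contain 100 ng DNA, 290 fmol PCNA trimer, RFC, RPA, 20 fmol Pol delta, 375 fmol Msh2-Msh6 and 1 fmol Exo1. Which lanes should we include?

As proteins accumulate, their common partner stays constant, so an addition may reduce output. PCNA resembles the inducer or intermediate, and Msh2-Msh6 probably takes Pol delta's share. Anyone expecting steadily rising yields would mistake its lane for a failed reaction. The chemist can change bases, but we need this protein.

Through its PCNA interaction, and independently of mispair binding, a slight excess of Msh2-Msh6 nearly abolishes the product that Pol delta makes by strand displacement. Run four lanes: the core of Pol delta, PCNA, RFC and RPA; core plus Msh2-Msh6; core plus Exo1; and everything. Expect a slow, flap-bearing fragment in the first, almost no product in the second, and normal fragments in the fourth. Measure Exo1's contribution against the second.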